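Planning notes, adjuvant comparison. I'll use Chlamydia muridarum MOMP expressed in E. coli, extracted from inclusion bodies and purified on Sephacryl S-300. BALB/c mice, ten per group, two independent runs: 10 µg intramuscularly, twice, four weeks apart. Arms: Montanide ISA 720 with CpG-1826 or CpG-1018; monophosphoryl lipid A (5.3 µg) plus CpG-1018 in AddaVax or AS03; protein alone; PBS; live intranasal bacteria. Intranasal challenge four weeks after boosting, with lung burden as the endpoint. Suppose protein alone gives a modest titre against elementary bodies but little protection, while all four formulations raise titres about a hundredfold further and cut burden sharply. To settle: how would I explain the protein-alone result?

Let's follow the protein. It leaves the inclusion bodies unfolded, and gel filtration won't restore its native trimer. Once injected alone, it drains away or is degraded, and dendritic cells see it with little prompting to make IL-12. B cells can still recognise linear epitopes, including surface loops shared with elementary bodies, so we get some antibody but few of the interferon-gamma-producing CD4 cells that control Chlamydia in the lung.

Is misfolding the reason protection fails? It may limit antibody quality, but the same preparation protects when formulated, so it clearly carries useful epitopes.

Could residual E. coli endotoxin be acting as an adjuvant? It could contribute to the modest titre, and we should measure it. To undermine the comparison, though, it would have to rival the deliberate adjuvants. Every protein arm receives the same amount, and the hundredfold gap and poor protection show that it achieves little by itself.

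We would explain the result as ordinary weak immunogenicity of an unadjuvanted subunit protein: enough to raise some binding antibody, but too little Th1 priming and functional antibody to protect. MOMP-stimulated interferon-gamma and the IgG2a-to-IgG1 ratio would test that explanation, and both should be higher with the CpG formulations.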